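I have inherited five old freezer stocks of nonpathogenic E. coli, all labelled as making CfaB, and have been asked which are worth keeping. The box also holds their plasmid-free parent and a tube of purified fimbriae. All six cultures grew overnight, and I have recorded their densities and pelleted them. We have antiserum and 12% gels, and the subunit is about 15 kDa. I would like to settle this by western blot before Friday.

Ordinarily I would keep whatever lines up with the purified protein, but that could make me throw out all five good stocks. CfaB can run more slowly in whole-cell lysate, placing it above the identical purified subunit. I need my standard to travel in lysate too, on the very first blot.

I will use the densities to equalise cells per lane, having checked that the cultures were grown alike. Then I will split the parent lysate and stir fimbriae into one half before adding sample buffer, aiming for a signal like that of the stocks. My lane order will be fimbriae alone, parent plus fimbriae, the five stocks, and parent alone.

A stock passes if its band is level with parent plus fimbriae and the parent alone is blank there. I will warn the others that passing bands may look slightly high. I cannot quote an allowance, because the effect is documented in just one gel system, so repeats here must set it.

Passing will mean only that CfaB is made. To claim surface display, I would need antibody agglutination as well.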